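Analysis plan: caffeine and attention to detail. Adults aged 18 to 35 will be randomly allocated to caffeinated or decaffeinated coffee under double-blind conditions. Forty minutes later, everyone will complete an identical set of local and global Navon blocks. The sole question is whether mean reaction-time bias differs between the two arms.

Navon reaction-time bias repeats poorly across a week, even when its split-half looks respectable, so studies treating it as a personal trait need retest evidence. This study compares randomised arm means, and individual fluctuation is already counted in the standard error.

We will calculate each participant's median correct local reaction time minus their median correct global reaction time, then compare arms using Welch's t test and a 95% confidence interval. The Navon task will be administered once, without retest screening.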